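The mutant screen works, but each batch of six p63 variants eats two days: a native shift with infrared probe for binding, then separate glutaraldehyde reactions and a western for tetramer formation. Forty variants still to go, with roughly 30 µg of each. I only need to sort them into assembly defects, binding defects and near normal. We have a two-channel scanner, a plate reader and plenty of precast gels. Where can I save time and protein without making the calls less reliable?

Drop the western first, and try reading binding and assembly from one gel. Mildly fixed p53 keeps a short duplex through cold SDS-PAGE, and p63 may too. Crosslink 1 to 2 µg of each purified variant with and without probe, run unheated at 4 °C, scan, then stain with Coomassie, which scans sensitively in a 700 nm channel. Judge assembly from the DNA-free lane, since a variant that cannot bind would be invisible by probe.

1. Titrate wild type once to choose a glutaraldehyde dose that just gives clear tetramer. Try 0.005 to 0.05% for 10 minutes in HEPES, then quench with 100 mM Tris. Check retention with fixed, unfixed and probe-only lanes.
2. Prepare reactions from one dilution plate, 12 to 14 variants at a time. Mix specific and nonspecific probes in different colours, since tetramers can carry either.
3. Include wild type, known assembly and binding mutants, and an unfixed lane per variant to check concentration and integrity.
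4. Retained dye doesn't measure affinity, so keep native shifts for doubtful calls, or run both gels side by side if retention fails. Use two protein concentrations, near wild type's half-maximal binding and fivefold higher, so saturation doesn't hide weak binders.

Reduced tetramer means an assembly defect, even if binding also falls. Normal tetramer with little specific probe means a binding defect, and passing both is near normal. Expect three or four working days and about 5 µg per variant, leaving plenty to titrate borderline cases.

Check the method on six variants you've already called. If staining requires more concentrated protein, it may mask mild assembly defects. In that case, crosslink the DNA-free sample at your original concentration in a larger volume and TCA precipitate before loading.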